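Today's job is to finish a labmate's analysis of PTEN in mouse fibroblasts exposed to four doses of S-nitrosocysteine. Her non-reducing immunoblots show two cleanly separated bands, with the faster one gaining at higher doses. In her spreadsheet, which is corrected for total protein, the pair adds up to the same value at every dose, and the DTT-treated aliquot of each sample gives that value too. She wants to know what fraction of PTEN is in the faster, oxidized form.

What I need to settle is whether the visible bands account for the protein. With a nitrosating agent they sometimes do not. PTEN can end up in an oxidized state that an antibody barely recognizes, probably because the epitope is masked. The reduced band then fades without an equal gain below it, and a within-lane fraction comes out too low. The sign would be a summed signal that shrinks with dose and recovers on reduction. I would then have to report the decline of the reduced band, normalized to total protein.

Her sums are flat, however, and each agrees with its DTT lane. Nothing is escaping detection with this pairing of antibody and oxidant, and the bands are far enough apart to measure separately. The ordinary calculation is right.

I will take the background-subtracted intensities, divide the faster band by the sum of both, and multiply by 100. Loading cancels within each lane. The figure will show each biological replicate against dose, including the untreated cells so that she can see the basal level.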